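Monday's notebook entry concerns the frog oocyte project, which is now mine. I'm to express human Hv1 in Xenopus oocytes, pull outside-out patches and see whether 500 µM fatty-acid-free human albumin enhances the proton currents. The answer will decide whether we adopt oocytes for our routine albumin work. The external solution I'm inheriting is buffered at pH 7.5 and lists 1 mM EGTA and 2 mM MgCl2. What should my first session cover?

That EGTA needs attention. In HEK293T cells, this chelator shifts human Hv1 activation about −40 mV and obscures albumin's effect. I can't assume oocytes behave alike, but if they do, I'd reject a usable preparation.

I'll first compare half-activation voltages in a few patches under four conditions: chelator-free solution, albumin, 1 mM EGTA and both, keeping pH and free magnesium equal. If albumin works with EGTA, I'll keep the recipe and use EGTA alone as baseline. If it works only without, I'll drop EGTA and follow up with tests for metal removal and binding.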